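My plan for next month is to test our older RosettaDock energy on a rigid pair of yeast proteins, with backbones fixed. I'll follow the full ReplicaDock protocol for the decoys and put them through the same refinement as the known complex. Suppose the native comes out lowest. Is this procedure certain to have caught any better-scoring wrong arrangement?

No, it isn't certain. It is still the right search, because random starts can barely touch wrong funnels deeper than the native, making a faulty energy look sound, and ReplicaDock often uncovers them. But it sometimes misses basins too, as does the cheaper ZDOCK route. A native win only covers the rivals I found. I'll keep the protocol whole and the refinement identical. If the native stays lowest with unbound backbones, and independent trajectories sharing a cap setting populate the same regions, I'll write “provisional pass”. If those trajectories disagree, I'll write “inconclusive”.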